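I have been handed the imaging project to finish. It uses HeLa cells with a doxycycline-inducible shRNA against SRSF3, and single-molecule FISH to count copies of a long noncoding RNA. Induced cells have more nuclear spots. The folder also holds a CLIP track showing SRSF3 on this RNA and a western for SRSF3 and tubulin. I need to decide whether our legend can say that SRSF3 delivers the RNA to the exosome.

Spots accumulate whenever removal slows, whatever slowed it. In HeLa, losing SRSF3 also lowers RBM7, ZCCHC8 and MTR4, the exosome adaptor NEXT, so even a bound RNA could pile up for lack of machinery. Neither microscopy nor CLIP separates these routes.

I will reblot induced and uninduced lysates for SRSF3, all three partners, RRP40 and tubulin, against control dilutions. I will also measure a promoter upstream transcript, since its rise would suggest generally impaired decay. While the partners are unmeasured, or if they fall, my legend must say "promotes turnover, directly or indirectly."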